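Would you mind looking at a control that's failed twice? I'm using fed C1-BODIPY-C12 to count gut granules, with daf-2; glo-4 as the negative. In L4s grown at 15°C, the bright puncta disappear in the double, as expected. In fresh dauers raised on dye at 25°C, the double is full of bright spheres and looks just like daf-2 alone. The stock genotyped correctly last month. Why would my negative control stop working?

Your control is probably working, and those spheres are lipid droplets. C1-BODIPY-C12 labels both compartments, and glo-4 removes only gut granules. Granules dominate the signal in L4s, but in newly formed daf-2 dauers the bright spheres are mostly droplets, possibly because larvae stockpile fat before dauer. Removing granules therefore barely changes the picture.

1. Check blue autofluorescence and birefringence in both strains. The double should lack granules by both tests.
2. Confirm droplets by fixing and staining with LipidTOX Red or Oil Red O, or by looking for rings with a red-tagged DHS-3.
3. Regenotype only if the double shows true granules. For a temperature check, try glo-4 L4s raised at 25°C.

For granule counts in dauers, use autofluorescence or a tagged GLO-1 or PGP-2, keeping the double as your negative. Recheck any existing dye-based counts from fresh daf-2 dauers too, as they are probably mostly droplets.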